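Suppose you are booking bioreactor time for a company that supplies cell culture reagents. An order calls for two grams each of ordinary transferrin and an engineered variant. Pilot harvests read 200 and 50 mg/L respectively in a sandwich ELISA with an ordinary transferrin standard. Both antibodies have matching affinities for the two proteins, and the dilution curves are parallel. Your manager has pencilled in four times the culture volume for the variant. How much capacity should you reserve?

Calibrate the variant against itself before you reserve anything extra. Your volume is the required mass divided by titre and purification yield, so any error in titre goes straight into the booking.

A sandwich assay can misread a related protein roughly fourfold even when each antibody alone binds it well. One possible reason, still unproven, is that being captured changes the site where the detector binds. And those parallel curves? Multiply every apparent concentration by a quarter, and they stay parallel.

So purify a little of each protein from the pilot harvests and quantify it by A280, allowing for iron loading. Run both in blank culture medium on one plate, with four-parameter logistic fits. Divide the variant's apparent concentration on the ordinary curve by its known concentration, and call that r. If r is constant across dilutions, plan with 50 / r mg/L. If it drifts, remeasure on the variant's own curve. Verify spike recovery at about five levels over several days.

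Were r 0.25, equal volumes would do. Were it one, your manager would be right. You cannot predict which without measuring.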